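This guidance is for choosing the background in RNA immunoprecipitation (IP) and qPCR of exon junction complex (EJC) subunits. Splicing deposits the EJC, so intronless mRNAs look like ideal negatives. In human cells, however, the subunits eIF4A3 and Casc3 UV-crosslink to both histone and non-histone intronless RNAs as classes above control levels, although less than to spliced RNAs. Normalizing to a reference that is itself enriched k-fold understates target enrichment about k-fold, and can make weakly bound targets look unbound.

EJC subunits probably occupy these RNAs at a low level. Consistent with this, depleting eIF4A3 sharply reduces recovery of intronless transcripts with its partner Alyref from formaldehyde-crosslinked human cells. The crosslinks could instead reflect transient contacts or unannotated splicing, and depletion could act indirectly.

Results differ between labs, so check your references. Across three biological replicates, measure two or three intronless candidates and a spliced target in input, specific IP and matched control IP, then calculate target enrichment against both the candidates and the control IP. If a candidate exceeds its control level, deplete the immunoprecipitated protein and see whether recovery falls, since a control antibody cannot reveal cross-reactivity of the specific one.

If a reference is enriched, first try defining background with each target's own amplicon in the control IP, treating intronless transcripts as a weakly bound comparison class. One way is to use 4 μg of specific or irrelevant antibody with 300 μL of lysate per IP, keeping 30 μL as input.

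At near-100% PCR efficiency, percent input = 100 × f × 2^(Cq_input − Cq_IP), where f is input volume divided by IP lysate volume, here 0.1. Divide specific by control percent input to obtain enrichment, and report both recoveries. If the control falls below the quantification limit, substitute that limit and report enrichment as a lower bound.

Crosslinking across a class does not give the size of the bias for an individual reference. SF3B5 in native eIF4A3 IP, and certain transfected herpesvirus mRNAs in eIF4A3, Y14 and Magoh IP, can look negative by qualitative RT-PCR. Most well-expressed intronless transcripts can also lack significant enrichment in a sequencing assay. The bias may therefore be negligible for your reference and protocol, although such results do not exclude weak binding across the class.

By default, include the inexpensive control IP with any subunit, cell type or crosslinking method, and keep an intronless reference as background only when it sits at control level in that protocol.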